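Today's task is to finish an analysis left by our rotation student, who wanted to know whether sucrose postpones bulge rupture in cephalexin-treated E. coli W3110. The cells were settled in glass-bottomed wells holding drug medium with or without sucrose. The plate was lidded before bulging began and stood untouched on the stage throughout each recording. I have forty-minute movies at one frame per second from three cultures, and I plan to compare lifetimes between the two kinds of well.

Is there anything besides sucrose that would stretch these times? In a perfused chamber there could be, since a current can detach bulges, leaving them to persist without growing. Comparing such a chamber with pads would mix up flow and treatment. But these wells held still liquid for the whole period of bulging, and both conditions used the same kind of well. There was no current to pull bulges away, and the sucrose-free wells already provide the control I need.

I will go ahead with the planned comparison. Each clock starts when the fitted radius exceeds 0.2 μm and stops at rupture. Where a cell makes several bulges, I will take the first to burst. Events under a second get their own count, and bulges still whole at forty minutes are censored.

Because lifetimes are usually close to exponential, I will use survival curves, bootstrap intervals and a distribution-free test, checking that the three cultures agree. If the sucrose wells show longer lifetimes, I can report that sucrose delays rupture under these conditions.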